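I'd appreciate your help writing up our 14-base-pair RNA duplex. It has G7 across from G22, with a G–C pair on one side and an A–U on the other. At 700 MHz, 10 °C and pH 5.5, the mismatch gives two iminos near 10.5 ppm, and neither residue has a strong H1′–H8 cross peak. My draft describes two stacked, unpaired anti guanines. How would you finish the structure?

I would first test whether they form a Hoogsteen pair that switches between syn–anti and anti–syn. Upfield iminos needn't mean unpairing: one can be bonded to a carbonyl while the other is exposed. Switching can also broaden a syn NOE until it passes for anti.

Draw the anti guanine's imino and amino bonded to its syn partner's O6 and N7, respectively. Look for broad H8 lines and extra flanking iminos, and remove distance restraints based on broadened signals.

Your priority is a sample with N1-methylguanosine at position 7, which should fix that residue as the syn partner. Your unequal flanks may prefer the reverse, so consider a second sample modified at 22 instead.

Acquire aromatic carbon–proton correlations. A syn C8 should fall about 4 ppm downfield of ordinary helical guanines, and its H1′–H8 NOE should rival cytosine H5–H6.

Precedent for trapping is narrow, so accept an analogue only if it loses the syn imino while the other iminos hold their positions. Then refine the orientations individually, allowing trans α/γ and C3′-endo at the syn residue without forcing a shortened C1′–C1′ separation.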